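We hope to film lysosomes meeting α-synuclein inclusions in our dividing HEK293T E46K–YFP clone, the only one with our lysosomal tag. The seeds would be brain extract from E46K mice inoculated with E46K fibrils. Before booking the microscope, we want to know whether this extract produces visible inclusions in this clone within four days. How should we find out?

Inclusions require both a seed and enough subsequent growth to be seen, so using them as evidence of seeds can hide real activity. With your material, an E46K reporter can indeed stay blank, possibly because aggregation falls behind cell division. Someone asking whether the brain contains seeds would be misled, and would need the E46K,A53T reporter.

You are asking whether this clone will give you something to film. If it fails to register seeds that are present, "no" is still the correct answer.

Just run the straightforward pilot. Treat replicate wells of your clone with the extract or with control brain, under the conditions intended for filming. Count cells with inclusions on day four, and book the microscope if there are enough above background to follow.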